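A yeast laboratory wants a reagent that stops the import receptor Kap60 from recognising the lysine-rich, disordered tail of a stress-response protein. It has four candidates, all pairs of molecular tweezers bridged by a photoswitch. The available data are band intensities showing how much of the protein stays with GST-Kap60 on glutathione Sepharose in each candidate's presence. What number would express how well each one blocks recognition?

A band counts prey held by bait plus prey held any other way. These tweezers can adsorb to the resin, depleting free inhibitor or tethering prey. Bands can therefore hide inhibition and reward the least sticky candidate, so we need a signal from solution.

A labelled tail peptide tumbles more slowly on Kap60, raising its fluorescence anisotropy from r0 towards rmax. With total peptide F, total receptor x and complex B, mass action gives KD = (F − B)(x − B)/B. Writing S = F + x + KD gives B² − SB + Fx = 0. If brightness is unchanged, anisotropy follows B/F, so

r = r0 + (rmax − r0)[S − √(S² − 4Fx)]/(2F).

Masking the peptide means more receptor is needed, which raises apparent KD. Thus, preincubate 50 nM peptide with 20 µM candidate, titrate Kap60 at constant peptide and candidate concentrations, fit, and rank by KD with candidate divided by KD without. This ratio is not a Ki.

The derivation assumes equilibrium, yet preformed tight complexes may resist displacement, so add Kap60 last and check for drift. Monitor intensity too, because tweezers can quench the label.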